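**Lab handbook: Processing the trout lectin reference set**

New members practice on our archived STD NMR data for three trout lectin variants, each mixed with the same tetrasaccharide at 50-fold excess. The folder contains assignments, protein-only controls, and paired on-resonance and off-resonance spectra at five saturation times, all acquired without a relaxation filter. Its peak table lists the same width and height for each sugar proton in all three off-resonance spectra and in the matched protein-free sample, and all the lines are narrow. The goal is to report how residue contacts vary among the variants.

Use the standard normalized analysis for this set. That analysis fails when exchange between free and bound sugar selectively broadens binding-site protons, because their STD vanishes and another proton inherits the top score. In that event, we replace percentages with a joint description of broadening and STD. Here, the peak table shows that every line stays narrow and keeps its height with every variant, so all three datasets qualify for numerical treatment.

1. **Process each pair of spectra identically.** Apply the same window function, phase correction and baseline treatment. STD is a small difference between large signals, so unequal processing can create a false effect.

2. **Choose resolved protons from all four residues.** Use the same reporters for each variant, and consult the protein-only controls for background. An overlapped peak cannot be credited to one residue.

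3. **Calculate (I_off − I_on)/I_off at each saturation time.** Dividing by the off-resonance intensity lets you compare signals of different sizes. Keep the weak effects, since these come from fully observable protons and carry real information.

4. **Obtain the initial build-up slopes.** Fit each series to STD(t) = A[1 − exp(−bt)] and multiply A by b. Values taken at long saturation times favor protons with slow longitudinal relaxation, and slopes reduce this bias.

5. **Normalize within each variant.** Set the steepest slope to 100% and express the rest relative to it. No signal has dropped out through broadening, so this reference is sound.

6. **Draw the three maps.** Label any residue without measurable STD as "no contact detected." That wording is justified because its signals remain sharp in the mixture.

7. **Compare the percentages across variants.** Report differences that exceed the fitting uncertainty as changes in the relative contact pattern. Do not rank affinities from them, because each map has its own scale.

Include a sentence in the report stating that the line shapes were unchanged, so that readers know the maps can be compared.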